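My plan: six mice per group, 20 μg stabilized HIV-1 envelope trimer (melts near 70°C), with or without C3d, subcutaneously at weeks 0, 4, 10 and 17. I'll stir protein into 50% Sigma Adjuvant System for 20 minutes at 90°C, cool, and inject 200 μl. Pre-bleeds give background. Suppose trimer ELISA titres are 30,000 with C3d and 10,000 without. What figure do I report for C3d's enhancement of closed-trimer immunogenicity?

I start with 20 μg of closed trimer and follow it into the adjuvant. Could the oil and detergent open it? Some protein may adsorb to droplets, but stabilized trimers generally tolerate squalene emulsions reasonably well at ordinary temperatures. I would expect that to affect a minority of molecules, far too few to matter beside the heating.

The mixture spends 20 minutes at 90°C, about 20 degrees above the trimer's melting point. Essentially all of it should lose its closed structure. Cooling will not restore it, because Env unfolding is effectively irreversible: subunits separate, hydrophobic surfaces aggregate or stick to oil, and some material stays on the vessel. C3d will very probably denature too, losing its CD21-binding surface. The syringe therefore delivers an uncertain dose of denatured protein at all four immunizations.

The mice will still make antibodies, largely against linear and normally buried epitopes. Those that recognize V3, the exposed base or imperfect trimers on the plate can give substantial ELISA titres, while those against fully hidden epitopes go uncounted. Pre-bleeds cannot reveal this, because the antibodies really are vaccine-induced. The difference between groups could reflect altered aggregation, delivered dose or helper epitopes, so I cannot assign it to normal C3d function.

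I would report no figure for enhancement of closed-trimer immunogenicity. The arithmetic gives threefold, but that describes binding titres after immunization with heat-denatured material. Instead, I would warm the adjuvant alone to about 40–45°C, reconstitute and cool it, then mix in protein at room temperature. Before injecting, I would confirm retained PGT145 or PGT151 binding, as appropriate for the strain, low F105 binding, and CD21 binding by the fusion. I would then compare sera using a capture ELISA that preserves closed trimers, supported by autologous neutralization.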